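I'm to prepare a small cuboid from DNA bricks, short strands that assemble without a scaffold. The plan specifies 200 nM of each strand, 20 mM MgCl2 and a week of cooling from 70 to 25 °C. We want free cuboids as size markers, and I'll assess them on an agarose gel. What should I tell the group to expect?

The duration seems chosen on the assumption that more can only help. But a step that runs on can spoil what the final product depends on. In subtractive hybridization, which enriches sequences distinguishing two samples, a lengthy first annealing drains the single strands needed for the second, and the library can fail.

My route to loss would be different, with finished cuboids perhaps clumping through days of warmth. Promising the cleanest possible band could be overoptimistic.

Even complex scaffolded origami can fold in 1–4 hours in a narrow window, after which incubation mainly adds aggregates, probably by association. Bricks nucleate differently and may really need longer, so I'll present this as a suspicion. I'll denature a sample and follow light scattering in half-hour, 1 °C steps, extending any step where it keeps climbing. Then I'll anneal only across the rising steps, cool quickly to 4 °C, and compare with the week-long ramp by gel and imaging. I'll keep whichever gives more intact, separate cuboids.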